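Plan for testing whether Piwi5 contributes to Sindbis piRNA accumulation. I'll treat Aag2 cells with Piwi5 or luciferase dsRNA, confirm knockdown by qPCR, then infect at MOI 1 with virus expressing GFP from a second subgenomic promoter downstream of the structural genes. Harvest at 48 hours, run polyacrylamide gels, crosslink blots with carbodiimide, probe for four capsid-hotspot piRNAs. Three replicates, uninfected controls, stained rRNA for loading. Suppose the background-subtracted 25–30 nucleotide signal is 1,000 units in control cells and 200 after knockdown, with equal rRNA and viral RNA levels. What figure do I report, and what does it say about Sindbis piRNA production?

Carbodiimide fixes small RNAs to the membrane, and within the linear range the 25–30 nucleotide signal tracks the abundance of the probed piRNAs. Equal rRNA and viral RNA mean that neither loading nor reduced infection explains the drop.

Could the GFP promoter be creating these piRNAs? Its transcript starts downstream of the structural genes and lacks the capsid sequence being probed, which comes from RNAs that untagged Sindbis also makes. Both treatments also receive the same virus, so the comparison stands.

Report 200/1,000, which is 20% of control, an 80% or fivefold reduction, with the spread across replicates. Piwi5 is needed for most of the accumulation of these capsid-derived Sindbis piRNAs in Aag2 cells.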